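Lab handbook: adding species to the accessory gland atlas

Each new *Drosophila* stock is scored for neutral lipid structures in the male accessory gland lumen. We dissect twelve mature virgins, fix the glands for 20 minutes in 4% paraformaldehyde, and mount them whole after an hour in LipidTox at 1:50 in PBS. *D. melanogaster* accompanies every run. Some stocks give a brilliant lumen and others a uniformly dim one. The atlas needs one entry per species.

The dim glands were stained with their walls unbroken. Those walls can shut out dye in some species, which neither replication nor the *melanogaster* control would expose. Accept clear positives, and handle the rest as follows.

1. Log the species as unknown, so nobody reads it as an evolutionary loss.
2. Examine live glands by bright-field and differential interference contrast (DIC), because dense globules suggest that staining missed something.
3. **Puncture fixed glands and repeat the LipidTox incubation.** This matters most because it bypasses the wall. Avoid detergent, which can extract lipid.
4. Image retained contents near the puncture, since an emptied gland also looks negative. Include punctured *melanogaster* to detect handling damage.
5. Give other punctured glands an hour in 1:100 LysoTracker Deep Red. Although not lipid-specific, it labels these structures and guards against one dye failing.
6. Enter present for LipidTox-positive luminal structures. Enter absent only when both dyes and DIC find no such structures in exposed contents. Otherwise retain unknown. File all four observations, including the intact result, so others can audit the call.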